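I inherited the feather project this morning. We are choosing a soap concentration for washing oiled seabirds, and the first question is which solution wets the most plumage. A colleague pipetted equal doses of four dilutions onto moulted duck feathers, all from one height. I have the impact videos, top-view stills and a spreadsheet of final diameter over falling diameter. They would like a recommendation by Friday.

A quick sort of that spreadsheet could reject the soap that covers most. Pipetting may have put bubbles into the stronger solutions, making the falling drops bigger and their ratios smaller with no extra liquid. I don't know that this soap does it, so I'll examine the airborne frames.

Since the doses match, I'll trace each settled wet area A at the same elapsed time and base my recommendation on that. Any scaling should use the dose V, so my dimensionless column will be √(4A/π) divided by (6V/π)^(1/3).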